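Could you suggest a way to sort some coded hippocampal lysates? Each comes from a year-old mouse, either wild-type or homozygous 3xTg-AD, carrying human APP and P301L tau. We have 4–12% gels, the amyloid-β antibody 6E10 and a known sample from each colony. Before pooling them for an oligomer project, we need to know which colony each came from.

You could blot them, although a blot files everything of one size under one name. That misleads when an unexpected contributor gets counted as the expected one. In engineered tobacco leaves, for instance, a native compound leaves a gas chromatography column with the drug precursor taxadiene and inflates its yield.

Brain with mutant human tau but no human APP can likewise give a 6E10 band near 55 kDa, possibly tau itself, so calling that band an amyloid oligomer requires a tau-only control. But you are only asking which colony a tube came from. Both transgenes travel together in your mice, so a band caused by either gives the same answer.

Run an ordinary 6E10 blot with equal protein loads and your two known samples. Assign each tube by the strong human APP band near 100 kDa.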